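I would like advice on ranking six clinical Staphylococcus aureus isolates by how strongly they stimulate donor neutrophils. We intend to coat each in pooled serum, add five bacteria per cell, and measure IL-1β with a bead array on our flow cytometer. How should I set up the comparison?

Ranking serum-coated isolates at one dose leaves you blind to how many each neutrophil ingests. In THP-1 macrophages, streptococcal strains can differ in uptake, and serum can narrow their IL-1β gap, so check your system. Measure cytokine and internal bacteria for every isolate, coated and uncoated, using two-colour staining before and after permeabilization. Where loads differ, credit uptake only if matching loads, or a confirmed cytochalasin D block in each isolate, supports it. Start with those twelve conditions, and label the initial ranking as release at equal input.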